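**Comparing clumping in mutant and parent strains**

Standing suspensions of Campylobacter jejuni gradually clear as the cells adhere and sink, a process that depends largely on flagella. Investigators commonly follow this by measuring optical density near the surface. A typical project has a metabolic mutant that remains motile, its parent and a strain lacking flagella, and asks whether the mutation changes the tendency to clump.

Choose the suspension medium first. Phosphate-buffered saline usually suffices for total flagellar loss, but both it and plain Mueller-Hinton (MH) broth can mask partial impairment. MH broth supplemented with 0.002% Tween-20 can reveal it at 24 hours.

Harvest overnight MH plates of both reference strains and, preferably, three independent mutant clones. Dispense 5 mL of each suspension, at an OD600 of 1.0 in the supplemented broth, into triplicate glass tubes. Withdraw the upper 1 mL for a baseline. Keep the tubes motionless in air at room temperature and sample likewise at 24 and 48 hours.

Percent autoagglutination equals 100 × (baseline OD − later OD) / baseline OD. An intermediate value at 24 hours indicates a partial defect, which may no longer show at 48 hours.

These conditions are a starting point with limited validation. Pilot all three media, repeat under fixed conditions and report each one. Corroborate the outcome by complementation, electron microscopy and swimming in 0.4% MH agar, because normal settling in one medium does not demonstrate normal flagella.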